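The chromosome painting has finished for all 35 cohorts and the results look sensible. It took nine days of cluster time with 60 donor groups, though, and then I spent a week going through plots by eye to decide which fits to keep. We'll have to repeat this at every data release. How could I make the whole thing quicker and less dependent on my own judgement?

I would paint only new samples against a frozen donor panel and turn your visual decisions into rules.

1. Fix the donors, SNPs, phasing and painting parameters, so existing results stay reusable.
2. Benchmark SparsePainter on one cohort, and switch if it is faster and proportions agree. Otherwise, cap oversized donor groups, since runtime depends on haplotype count.
3. Parallelise by chromosome and sample batch in Snakemake or Nextflow.
4. Score each fit on residual error, chromosome jackknife stability and agreement between runs. For local ancestry with inferred sources, add expected r² and, as a rough flag, low Rst (MOSAIC's measure of how differently donors relate to the sources). Fst between sources can mislead, because the model separates them through donors.
5. Tune thresholds against your existing decisions for 25 cohorts, then test on the other ten. Add simulated mixtures to check your own judgement.

Then inspect only borderline fits and a random 5% of passes. Write down why you rejected each fit now, while you remember.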